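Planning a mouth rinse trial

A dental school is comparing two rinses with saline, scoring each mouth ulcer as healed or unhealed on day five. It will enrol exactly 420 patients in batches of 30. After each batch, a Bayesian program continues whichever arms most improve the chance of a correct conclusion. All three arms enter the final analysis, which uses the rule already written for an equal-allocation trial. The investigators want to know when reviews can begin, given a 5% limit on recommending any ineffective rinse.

Enlarge the first stage 30 patients at a time, simulating the whole trial with equal healing rates, until at most 5% of runs recommend either rinse. Keeping the total and final rule unchanged is insufficient, because dropping arms by expected loss can itself raise false positives. The probable, though untested, explanation is that a lucky rinse stops recruiting yet remains selectable, so its flattering estimate is never corrected. Once the first stage is settled, check power, and only then tune any early stopping threshold. Confirm the design on fresh simulations.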